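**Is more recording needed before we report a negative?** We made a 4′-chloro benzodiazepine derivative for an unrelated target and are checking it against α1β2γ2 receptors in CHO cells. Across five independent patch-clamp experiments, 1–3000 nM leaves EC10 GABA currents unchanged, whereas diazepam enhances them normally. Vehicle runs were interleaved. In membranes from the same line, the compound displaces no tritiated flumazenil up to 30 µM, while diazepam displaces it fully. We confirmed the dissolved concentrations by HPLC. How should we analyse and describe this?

**Best answer:** You can report the negative from the recordings you have.

A flat curve from a 4′-halogenated benzodiazepine would often make me hesitate. Some of these compounds appear to enhance the current through the classical site while reducing it through another, so the two effects cancel. When that is possible, one repeats the whole curve in 3 µM flumazenil and watches for responses smaller than those to GABA plus flumazenil.

That explanation requires the compound to occupy the classical site. Yours fails to displace a ligand from that site at ten times your highest recording concentration, in the same receptor preparation, with a working positive control and verified solubility. There is therefore no classical-site potentiation for flumazenil to remove, and none to conceal an inhibitory action.

The ordinary analysis will do.

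1. For each cell and concentration, divide the current in GABA plus compound by the current in GABA alone.
2. Divide that value by the equivalent ratio from the vehicle run at the same elapsed time. This keeps rundown from being credited to the compound.
3. Average the cells within each experiment, then calculate means and confidence intervals across the five experiments. The intervals tell readers how large an effect you could have missed.
4. Plot the ratios against log concentration and check for a trend. If there is none, do not force a sigmoid through the points or quote an EC50.
5. Show the diazepam response and the displacement data beside the plot.

You can also skip functional competition against diazepam. It would ask whether the compound binds silently, which your membrane assay has already answered.

I would write: "The compound produced no detectable modulation of α1β2γ2 currents at 1–3000 nM with EC10 GABA, and no detectable binding at the classical benzodiazepine site up to 30 µM." Other subtypes remain untested.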